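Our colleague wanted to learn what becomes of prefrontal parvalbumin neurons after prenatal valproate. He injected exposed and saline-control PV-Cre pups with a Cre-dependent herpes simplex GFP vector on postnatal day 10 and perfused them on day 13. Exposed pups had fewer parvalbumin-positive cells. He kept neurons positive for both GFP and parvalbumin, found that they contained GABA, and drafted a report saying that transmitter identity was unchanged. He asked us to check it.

Requiring marker staining is the customary way to validate viral labeling, but here it selects for neurons that the treatment spared. Cells that recently lost parvalbumin can still contain Cre, perhaps because the protein outlasts transcription or because transcription continues below detection. The virus can label them without any reporter allele, so his filter could hide most of the effect. We recommended five steps.

First, measure specificity in age-matched controls as the fraction of Cre-positive cells expressing parvalbumin. It should be high, and prefrontal parvalbumin can be countable this young.

Second, and most important, stain both groups on day 10 for Cre with parvalbumin protein, and separately with its transcript. For each pup, divide Cre-positive, parvalbumin-negative cells by all Cre-positive cells. A higher fraction after valproate, with stable total Cre counts, means affected neurons were accessible. Repeat at neighboring ages to find the window. If Cre is absent from those neurons, inject earlier or use a permanent lineage label.

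Third, keep the herpes vector, which labels within about three days, whereas AAV usually needs weeks to peak.

Fourth, count every GFP-positive neuron, then classify it by parvalbumin, GABA and VGLUT1. These are transduced cells that had sufficient Cre between injection and collection. The final stain cannot reveal whether an individual cell lost parvalbumin before or after injection.

Fifth, assess leak in Cre-negative pups, and death with apoptosis staining and total neuron counts. Divide the excess of labeled, parvalbumin-negative cells over controls by labeling efficiency, and compare this with the fall in parvalbumin-positive cells in the same region. A shortfall suggests that some affected cells escaped labeling.

Support for this approach comes from small groups of neonatal mice, and the duration of Cre retention is unknown. His own day 10 stain should decide how he rewrites the report.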